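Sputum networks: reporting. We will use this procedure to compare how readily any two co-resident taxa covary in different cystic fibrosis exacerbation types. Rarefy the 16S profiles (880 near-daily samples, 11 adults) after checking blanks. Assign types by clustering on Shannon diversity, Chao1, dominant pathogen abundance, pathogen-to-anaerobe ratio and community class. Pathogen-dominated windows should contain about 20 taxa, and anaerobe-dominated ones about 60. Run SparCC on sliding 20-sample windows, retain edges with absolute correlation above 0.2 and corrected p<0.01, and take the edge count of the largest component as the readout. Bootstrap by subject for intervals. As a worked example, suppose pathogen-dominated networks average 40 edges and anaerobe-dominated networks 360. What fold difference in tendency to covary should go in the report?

The network types differ threefold in taxon number, and possible edges grow as n(n−1)/2. Twenty taxa offer 190 pairs, whereas 60 offer 1,770, about 9.3 times as many. Rarefying equalises read depth but leaves this difference in place, and it is large enough to explain the entire ninefold difference in edge count.

Pathogen-dominated networks connect 40/190, or about 21%, of possible pairs. Anaerobe-dominated networks connect 360/1,770, or about 20%. **Report a ratio of about 1.0 (0.97, anaerobe relative to pathogen), meaning essentially no difference in the tendency of a pair to covary.**

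Change the readout to edge density, calculated per window as all retained edges divided by all tested pairs. The worked figures assume that the largest component holds nearly all edges, so include any outside it in the real analysis. Bootstrap the density ratio by subject, and check it after subsampling to equal taxon numbers, since the multiple-testing correction also depends on network size. Give raw edge counts only alongside richness.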